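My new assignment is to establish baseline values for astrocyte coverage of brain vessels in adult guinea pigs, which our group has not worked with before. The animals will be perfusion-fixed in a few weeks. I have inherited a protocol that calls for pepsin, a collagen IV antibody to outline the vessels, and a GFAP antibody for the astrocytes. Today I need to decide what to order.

I need a second, independent vessel label. In perfused rats, collagen IV staining often fades where GFAP is thickest, despite pepsin, so the best-covered segments go uncounted. That evidence is slim, and guinea pigs may differ. I will first confirm that my label is unbroken and spares GFAP, since in mice tomato lectin can skip vessels and fluorescent gelatin can shrink GFAP-positive area. Then I will calculate the percentage of independently labeled surface contacting GFAP, with and without collagen-negative segments, to see whether the inherited protocol underestimates it.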